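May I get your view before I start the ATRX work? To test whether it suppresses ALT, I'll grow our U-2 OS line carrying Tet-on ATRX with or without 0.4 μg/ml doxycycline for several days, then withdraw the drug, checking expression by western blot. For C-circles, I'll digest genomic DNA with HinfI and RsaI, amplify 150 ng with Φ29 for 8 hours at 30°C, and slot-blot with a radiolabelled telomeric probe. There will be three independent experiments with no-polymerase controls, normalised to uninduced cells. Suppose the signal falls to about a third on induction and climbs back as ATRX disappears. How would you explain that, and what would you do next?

Let's start with what the blot measures. Φ29 copies partly single-stranded C-rich telomeric circles into long products, and the no-polymerase control shows how much signal comes from the genomic telomeres alone. With that subtracted, a fall to a third means fewer amplifiable circles per amount of DNA.

Could doxycycline do this by itself? Its effect would also reverse on withdrawal, so recovery alone doesn't exclude it. But 0.4 μg/ml is a modest dose, and it would have to remove two thirds of the circles, which is unlikely. Treating parental cells will check this easily. We might also wonder whether ATRX merely changes the cell cycle, since C-circle levels vary through it. A threefold fall would probably need a marked arrest, which cell counts and an EdU profile would reveal. Finally, 150 ng is a generous input, so the assay might be approaching saturation. That would tend to understate the fall, and a dilution series will tell us whether it matters.

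The best explanation is that ATRX reversibly suppresses ALT, and that its continued presence is needed to keep the pathway down. Mechanistically, ATRX probably works with DAXX to deposit histone H3.3 at telomeres, reducing the replication fork stalling that feeds break-induced telomere synthesis and generates C-circles. When ATRX disappears, that stress returns. The experiment supports the suppression, while the mechanism remains to be tested.

Next, we would include those simple checks and confirm the result with ALT-associated PML bodies and telomeric EdU incorporation outside S phase. We would also follow telomere length over several weeks of induction, expecting gradual shortening. To test the mechanism, we would deplete DAXX, which should blunt the suppression, and measure telomeric H3.3 by ChIP, which should rise with ATRX.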